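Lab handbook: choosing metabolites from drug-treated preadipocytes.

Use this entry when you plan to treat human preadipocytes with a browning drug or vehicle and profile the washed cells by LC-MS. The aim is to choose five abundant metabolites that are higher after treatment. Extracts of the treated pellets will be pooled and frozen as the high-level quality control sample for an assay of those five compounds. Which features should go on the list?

Choose the strongest intracellular increases. That rule is unsafe when searching for a metabolite that mimics the drug, because in these cells a mimic can fall inside while rising faintly in the medium. Here the pellet extract is itself the product, and only its contents matter. A compound that has left the cells, by secretion or by leakage, contributes nothing to it.

1. Harvest and wash treated and vehicle cultures identically, so that their extracts are comparable.
2. Process the cell data with the usual intensity threshold, because a quality control sample needs peaks that are easy to measure.
3. Normalize to cell number and compare drug with vehicle, controlling the false discovery rate to limit chance findings.
4. Keep identified metabolites that rise significantly, since the pool must provide a high level of each.
5. Rank them by fold increase, favoring clean, well-separated peaks because they integrate consistently.

Put the top five on the assay list, pool the treated extracts, and freeze them in single-use aliquots.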